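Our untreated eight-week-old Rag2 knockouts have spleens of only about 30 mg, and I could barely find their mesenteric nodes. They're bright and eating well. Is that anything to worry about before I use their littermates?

No, that's what you'd expect in healthy Rag2 knockouts. They have no mature T or B cells, which make up most of a normal spleen and lymph node. A spleen of about 30 mg is typical, against roughly 70 to 100 mg in a wild-type mouse, and the nodes are present but tiny and translucent. The thymus will be very small too.

Go ahead with the littermates, using your usual barrier housing and recording baseline weights. Weight loss, hunching, diarrhoea, rectal prolapse or laboured breathing would be reasons to call the vet, and an unexpectedly large spleen would warrant checking for infection or a genotyping error.

To find the mesenteric nodes next time, lift out the caecum, fan the small intestine over a damp, dark surface, and follow the vessels back towards the root of the mesentery. The chain lies in the fat beside the ascending colon, and a dissecting microscope helps. If you need cells for flow cytometry, take that whole strip and plan to pool nodes from about three to five untreated mice.

Keep these spleen weights as a baseline. If the littermates are getting T cells, their spleens and nodes should become considerably larger as the cells expand.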